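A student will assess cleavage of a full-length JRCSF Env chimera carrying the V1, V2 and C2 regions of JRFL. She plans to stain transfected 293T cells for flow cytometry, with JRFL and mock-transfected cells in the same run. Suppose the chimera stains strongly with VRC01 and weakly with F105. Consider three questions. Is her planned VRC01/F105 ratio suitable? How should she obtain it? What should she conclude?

1. Is the ratio suitable?

Yes. It runs into trouble when VRC01 and F105 are both close to background. That happens with wild-type JRCSF on transfected 293T cells, which is well expressed and behaves as efficiently cleaved but barely stains with VRC01 or b12, although both neutralize its pseudovirus. Such an Env should remain a candidate while PGT151 and non-neutralizing binding are judged separately against an expression marker such as 2G12. This chimera, however, stains strongly with VRC01. The ratio has a usable signal, and the JRCSF name on the construct is no reason to abandon it.

2. How should she obtain it?

She should stain equal portions of each transfection with VRC01 or F105, holding the staining conditions and instrument settings constant across samples. She then gates on live single cells and records the fluorescence intensity for each antibody. The mock-transfected cells show where background lies, so she can see that the VRC01 signal stands well clear of it. Next she divides the chimera's VRC01 signal by its F105 signal. Finally, she makes the same calculation for JRFL, which shows how a cleaved Env performs in that run.

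3. What should she conclude?

Strong VRC01 staining shows that Env is on the surface and that the antibody can reach its epitope. The weak F105 signal therefore cannot be put down to a lack of protein. Together the readings give a high ratio, the pattern expected of an efficiently cleaved Env. As with any antibody-binding screen, this is indirect evidence, since she has not observed the gp120 and gp41 subunits themselves. Nothing in these readings calls for a replacement panel. She should report the ratio beside that of JRFL, describe the chimera as behaving as efficiently cleaved, and proceed with it.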